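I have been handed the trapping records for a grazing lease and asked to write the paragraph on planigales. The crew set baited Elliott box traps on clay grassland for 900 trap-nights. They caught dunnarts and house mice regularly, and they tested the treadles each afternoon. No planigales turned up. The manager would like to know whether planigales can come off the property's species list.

What I need first is how often these traps catch planigales where planigales are present. The dunnarts and mice show that the traps were operating, but a planigale might stay outside or be too light to trip the treadle. Being related to a dunnart guarantees nothing. Box traps can miss planigales on ground where downward-facing cameras record them readily.

I will look for planigale capture rates with this trap and bait at occupied sites. Failing that, I will alternate traps and baited cameras on the same occupied grids, taking the camera bait away while traps are open so that it does not compete.

For each device, p is independent planigale detections divided by working trap-nights. I will require a ten-minute gap before counting another camera event.

The chance of at least one detection is then P = 1 − (1 − p)^n. If p were 0.005, our 900 nights would give about 99%. If it were 0.0002, they would give about 16%. The whole paragraph therefore depends on a number I do not yet have. The effort needed for a chosen probability C is ln(1 − C)/ln(1 − p).

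I will repeat the sums at the 95% Poisson limits of each count, and again with uncertain images included. If the reference traps catch no planigales, their lower limit is zero, and I cannot promise that any trapping effort would suffice. Recaptures, patchiness or a thinner population on the lease would make P optimistic, so further work should span several sites and sessions.

I also need to check the sheets for traps filled by other animals, since those were unavailable for part of the night. Experience with these devices differs among labs, which is another reason to check their ranking here.

My paragraph will state P. If it is low, I will call the survey inconclusive about both presence and abundance, leave planigales on the list, and recommend whichever device detects them better.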